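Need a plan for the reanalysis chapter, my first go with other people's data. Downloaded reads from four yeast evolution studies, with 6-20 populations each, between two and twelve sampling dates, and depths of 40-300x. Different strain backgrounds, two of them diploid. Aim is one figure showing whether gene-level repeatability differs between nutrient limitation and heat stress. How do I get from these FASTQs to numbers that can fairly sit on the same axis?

I'll run everything through one pipeline, reduce the studies to a common design, and plot mean pairwise similarity between replicates within each study and condition.

- I'll first tabulate generations, ploidy, population size and whether samples are clones or populations, keeping those two types separate.
- I'll take one sample per population at the closest shared generation, since pooling dates would give the heavily sampled studies longer lists.
- I'll trim with fastp, map to S288C with BWA-MEM, downsample to 40x and call with LoFreq for populations or GATK for clones. Ancestral variants, repeats and regions poorly covered in any study get removed.
- I'll keep protein-altering mutations above 25% allele frequency in haploids and 12.5% in diploids, where a heterozygous sweep stops at 50%. That's only five reads, so I'll repeat with higher cutoffs and score aneuploidy separately.
- I'll calculate Bray-Curtis similarity on gene frequencies adjusted for ploidy, then subtract the chance expectation from shuffling mutations among genes by length. Pairwise means let me keep all populations, with intervals from jackknifing populations.

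The figure gets one point per study and condition, grouped by stress and marked by ploidy. With four studies it's descriptive, and if both diploid studies share a stress, I can't separate those effects. First job is recovering one paper's published mutations before running the rest.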